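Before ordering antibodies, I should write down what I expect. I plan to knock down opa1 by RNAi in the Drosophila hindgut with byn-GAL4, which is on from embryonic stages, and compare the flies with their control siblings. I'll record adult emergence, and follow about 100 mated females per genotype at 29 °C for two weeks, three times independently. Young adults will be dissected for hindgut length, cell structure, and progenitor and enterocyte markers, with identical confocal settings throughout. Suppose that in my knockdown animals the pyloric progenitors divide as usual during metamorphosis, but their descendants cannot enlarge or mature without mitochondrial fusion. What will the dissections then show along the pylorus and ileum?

I first need to know which cells I will be looking at. The larval ileum is lost during metamorphosis, and pyloric progenitors build the adult pylorus and ileum. Adult pyloric cells stay small and diploid, whereas ileal enterocytes become large and polyploid. Length therefore reports cell size as well as number, and failed growth should affect the ileum most.

Could surviving larval enterocytes hide the defect? That would require much of the larval ileum to escape its normal removal, which seems unlikely if replacement cells are being produced. Early byn-GAL4 activity could also damage the larval gut, but with progenitors dividing normally, I would expect that mainly to reduce emergence.

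Could weak staining mislead me? Smaller cells offer less cytoplasm and membrane to stain, while crowding can make a progenitor marker look brighter, even at identical settings. I would therefore score individual cells against nuclei and outlines. If maturation were actually normal, I would still find large, widely spaced nuclei beyond the pylorus, a difference too big for staining variation to conceal.

I expect a shortened hindgut with a comparatively normal pylorus, followed by a stunted ileum of small, crowded cells with small nuclei. The usual transition in cell size should be blurred, with weak enterocyte markers, poorly developed membrane infoldings and fragmented mitochondria. The anterior progenitor zone should remain, and pyloric markers may extend posteriorly, although failure to mature need not preserve progenitor identity. I would dissect soon after emergence, since poor salt and water recovery could kill these flies early.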